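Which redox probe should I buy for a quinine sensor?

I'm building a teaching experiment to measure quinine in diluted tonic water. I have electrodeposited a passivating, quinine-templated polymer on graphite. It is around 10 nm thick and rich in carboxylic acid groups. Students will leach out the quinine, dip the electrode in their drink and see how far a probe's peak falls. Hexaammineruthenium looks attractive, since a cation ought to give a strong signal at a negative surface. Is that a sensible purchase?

Try ferricyanide first. Your students will be measuring how much quinine tightens a barrier, so the leached film has to remain a barrier to the probe. A layer that thin can stop everything when new, then lose so much thickness and gain so much porosity that hexaammineruthenium or ferrocenedimethanol hardly notices it. You get a handsome peak that ignores quinine. Ferricyanide is likelier to stay hindered.

That ranking comes from limited evidence with another template, so check it on your material:

1. Make films with and without quinine under otherwise identical conditions.
2. For each candidate probe, record the bare, coated, leached (I₀) and reloaded (I) peaks. For ferricyanide, use 10 mM in phosphate buffer at pH 7.4.
3. Adjust leaching until I₀ is well above the coated reading but distinctly under the bare one.
4. Reload in stirred solution without probe until the response is steady, with identical water rinses on either side.
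5. Keep the probe giving a large (I₀ − I)/I₀ and the clearest advantage over the quinine-free film.

Before class, calibrate both film types against log concentration on fresh coatings, and try blanks and spiked drinks. Ordinary adsorption could account for much of the drop.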